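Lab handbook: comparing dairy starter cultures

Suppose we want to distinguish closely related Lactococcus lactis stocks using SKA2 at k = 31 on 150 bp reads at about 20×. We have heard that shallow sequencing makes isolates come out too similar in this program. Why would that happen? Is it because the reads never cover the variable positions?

Distances do come out short, and the cause is understood. The positions are generally sequenced, but the default minimum count of 5 rejects real split k-mers as errors. Losses of roughly two thirds of SNPs are known from simulated pneumococcal and tuberculosis reads. Our stocks face the same filter, so plan on a count of 3, which restores most of the lost calls in those species.

1. Run `ska cov` at k = 31 on the shallowest stocks, because 20× in reads gives at most 16× in k-mers on average.
2. Choose a lower count from the fitted cutoff or the low point between the two peaks, so that the value reflects our libraries.
3. Build a few stocks at that count and at 5. Compare distances, missing sites and `ska nk` totals to see what returns.
4. Check totals against genome size. A surplus suggests errors or contamination, and a continuing deficit calls for extra reads or mapping.
5. If totals near genome size and missing sites drop, rebuild all stocks with that `--min-count` and distinguish them using the new distances.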